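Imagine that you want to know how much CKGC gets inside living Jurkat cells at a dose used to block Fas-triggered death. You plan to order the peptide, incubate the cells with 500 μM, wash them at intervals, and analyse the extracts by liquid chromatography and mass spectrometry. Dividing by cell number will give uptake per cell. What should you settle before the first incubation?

Settle which molecule you are buying. The protective dose belongs to CKGC that is N-acetylated, C-amidated and pretreated with DTT. Type four letters into an order form and you will usually receive free ends instead. By existing accounts, that version damages cells severely.

Think about what that would do to your measurement. A broken membrane lets peptide in during incubation and out during washing. The spectrometer will give you a precise number that may say little about living cells.

So write both caps into the order, find them on the certificate, and set the instrument for the capped mass. Pretreat with DTT in water at 37°C for half an hour, and match the final DTT in your controls.

Should you want to use uncapped material, first plate it alone from 10 to 600 μM under your uptake conditions. Read ATP and a dead-cell stain, and require roughly 90% of matched-vehicle viability at your dose. For today's question, we buy the capped peptide and measure its uptake.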